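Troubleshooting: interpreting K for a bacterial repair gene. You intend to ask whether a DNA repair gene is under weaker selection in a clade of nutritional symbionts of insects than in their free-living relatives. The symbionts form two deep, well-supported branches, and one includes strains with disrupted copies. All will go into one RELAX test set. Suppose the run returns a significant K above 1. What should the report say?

Writing "selection intensified in the symbionts" could state the reverse of the truth for one branch. RELAX gives the test set a single K, and intensification in one part can override significant relaxation in another. Disrupted copies inside an apparently intensified group make this especially worth checking.

To resolve it, keep the alignment and divide the symbionts at their deepest split, settling on that division before any reruns. Test each half against the same free-living branches. Exclude the other half from the reference each time, and adjust the p-values for multiple tests. Look for a significant K below 1, which would contradict the pooled direction.

Plot the disrupting mutations on the tree as well. A copy broken in only one strain may leave no significant signal, so judge loss from the sequence itself.

Retain the overall result if both halves point towards intensification. If one is significantly relaxed and the other significantly intensified, delete the symbiont-wide statement and report the two branches individually.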